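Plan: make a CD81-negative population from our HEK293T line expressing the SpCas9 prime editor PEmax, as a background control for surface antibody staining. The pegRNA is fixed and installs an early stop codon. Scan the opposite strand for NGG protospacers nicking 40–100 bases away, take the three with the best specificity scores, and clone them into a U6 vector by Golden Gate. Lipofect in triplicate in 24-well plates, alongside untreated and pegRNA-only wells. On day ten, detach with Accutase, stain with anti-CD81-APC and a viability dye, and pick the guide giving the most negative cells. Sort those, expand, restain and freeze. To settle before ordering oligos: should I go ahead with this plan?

First we can check whether the search window holds enough guides. An NGG occurs roughly once per sixteen bases on one strand, so sixty bases should offer about four, and more in GC-rich sequence. Three candidates is realistic, even if the specificity ranking has little to choose among, and the scan will settle that before any money is spent.

Next we set protein loss against the ten-day wait. If editing mostly happens in the first three or four days and the cells divide about daily, we have roughly six further doublings. Dilution alone takes existing CD81 down to a few percent, and turnover lowers it further. Edited cells should separate clearly from positive ones. The guide plasmids dilute too, but the edit is permanent by then.

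HEK293T may carry three or so copies of the gene, all of which must be disabled. At an illustrative 40% per allele, independent editing would give about 6% fully negative cells, and probably more because editing clusters in well-transfected cells. A million cells would then contain tens of thousands of negatives, plenty to sort and expand.

Nicking the second strand can produce indels, so the guide giving the most negative cells may not give the most precise stop codons. That would matter if we wanted a defined genotype, but a staining control only needs to lack the surface epitope, and disruptive indels serve that purpose too. False negatives from detachment are unlikely with Accutase and would show in the untreated wells. The viability dye excludes dead cells, and restaining after expansion catches contaminating positives or temporary loss of expression.

I am fairly confident that none of these risks calls for a change, since the screen selects directly for the property you need. Order the oligos and go ahead as planned.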